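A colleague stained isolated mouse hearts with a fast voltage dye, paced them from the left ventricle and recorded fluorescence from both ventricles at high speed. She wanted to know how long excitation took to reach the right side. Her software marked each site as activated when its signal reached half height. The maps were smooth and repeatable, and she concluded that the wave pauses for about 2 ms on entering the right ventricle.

Optical upstrokes over the thin mouse right ventricle often have a second, slower phase during left ventricular pacing, probably from the septum beneath. This adds amplitude and makes half-height times roughly 2 ms late, so her entire pause could be artifact. She should check whether the late sites show this shape, then retime every site at its peak derivative, on the initial fast rise. That only halves the error, roughly. These sizes rest on limited evidence, so she should report both timings and claim a pause at two-phase sites only if electrodes confirm it.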